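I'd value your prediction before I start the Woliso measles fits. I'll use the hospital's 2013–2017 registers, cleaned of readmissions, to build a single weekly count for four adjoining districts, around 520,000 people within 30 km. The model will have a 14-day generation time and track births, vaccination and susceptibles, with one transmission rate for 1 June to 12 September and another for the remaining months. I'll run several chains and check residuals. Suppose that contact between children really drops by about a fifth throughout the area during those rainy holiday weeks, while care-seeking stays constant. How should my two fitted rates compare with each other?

I start with a fifth fewer contacts, which means about a fifth fewer infections per infectious child at a given susceptible fraction. Only some of those infections reach hospital, but with constant care-seeking that fraction should largely cancel between seasons. Admission follows infection by roughly two weeks. If the model ignores that lag, about two of the fifteen holiday weeks are misassigned, which would soften the contrast by a few percentage points without erasing it.

Next the admissions are pooled, and I wonder whether staggered district epidemics could manufacture seasonality. To cancel or mimic a 20% drop, they would need to be substantially out of step and line up with the same calendar window over several years. Adjoining districts within 30 km should be fairly well coupled, and all share the contact reduction, so I expect mainly added noise.

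Finally, the counts become rates. Susceptible depletion also slows epidemics, but the model tracks it, and an error in the overall susceptible level scales both rates similarly.

I therefore expect your 1 June to 12 September rate to be the lower one, at roughly 0.8 times the rate for the remaining months, perhaps slightly closer to 1 if the admission lag is unmodelled.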